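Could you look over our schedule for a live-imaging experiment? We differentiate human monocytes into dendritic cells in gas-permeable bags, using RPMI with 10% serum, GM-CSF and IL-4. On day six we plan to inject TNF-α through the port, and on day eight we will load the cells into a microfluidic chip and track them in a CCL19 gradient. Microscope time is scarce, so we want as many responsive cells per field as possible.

Wash out the IL-4 on day six, before the cells meet TNF-α. Drain the bag, centrifuge, and rinse the cells three times in ample cytokine-free RPMI. Transfer them to a new bag of RPMI with 10% serum, supplemented only with GM-CSF (1000 U/mL) and TNF-α (20 ng/mL), for 48 hours. Injecting into the original bag leaves IL-4 suppressing CCR7, which cells need to sense CCL19 in any instrument. Even 1 ng/mL is inhibitory, so a partial exchange through the port is unlikely to be enough.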